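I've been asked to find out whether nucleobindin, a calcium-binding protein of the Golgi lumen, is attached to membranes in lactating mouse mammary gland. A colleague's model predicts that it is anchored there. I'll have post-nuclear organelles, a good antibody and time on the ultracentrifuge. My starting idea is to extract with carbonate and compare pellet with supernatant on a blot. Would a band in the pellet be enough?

It would count only if soluble contents had left the same pellet. In the rat gland they don't entirely leave: carbonate at pH 11.2 releases most β-casein, but the remainder can sediment or float with membranes. Adding a gradient therefore wouldn't settle the matter. Mouse may or may not share this behaviour.

So my most useful experiment is a small one. I'll run unextracted organelles and washed carbonate pellet side by side, probing for calnexin, protein disulfide isomerase (PDI) and β-casein. A pass means that only calnexin remains. I need the casein antibody because PDI's departure doesn't guarantee that the cargo went with it.

A failure would send me to the neutral saponin recipe. Its better clearance is known for rat, and my own blots would have to show it for mouse.

Working at 4°C with protease inhibitors, I'd suspend 100 µg of organelle protein in 250 µl of 0.1% (w/v) saponin, 0.3% (v/v) Tween 20, 5 mM DTT, 20 mM EDTA, 150 mM NaCl and 25 mM HEPES-KOH pH 7.4. After half an hour I'd centrifuge for 1 hour at 110,000 g, store the supernatant and wash the pellet in 10 mM HEPES pH 7.4.

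Next comes flotation, with sucrose dissolved in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. The membranes go at the bottom in 2 ml of 60%, followed by 2 ml of 40% and 0.5 ml of 10%. They spin at 35,000 g for 15 hours.

Finally I'd blot every fraction, the supernatant and the pellet, including an unpermeabilised control. PDI and β-casein must be released, and nucleobindin must join calnexin in the top three 1 ml fractions. Fraction three dips into the loading layer, so I'd insist on enrichment over the deeper ones.

I'll order the three marker antibodies today and stay with carbonate if it passes.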